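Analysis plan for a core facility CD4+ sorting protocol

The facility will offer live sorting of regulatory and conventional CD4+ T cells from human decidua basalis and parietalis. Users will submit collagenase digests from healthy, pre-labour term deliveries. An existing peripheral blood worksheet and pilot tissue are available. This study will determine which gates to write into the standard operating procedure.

Treg recovery will be measured alongside purity, because some decidual Tregs express CD127 and the blood worksheet excludes those beyond its cutoff. Provisional gates will be CD25-high CD26-low (Tregs) and CD25-low/intermediate (conventional cells).

As results are inconsistent between laboratories, pilot digest will undergo CD4, CD25, CD26 and CD127 staining, fixation, and FOXP3/Helios staining. The CD26-low and CD127-low gates will share one CD25-high threshold. Each gate's double-positive count will be divided by total double-positive CD4+ cells for recovery, and by its own event count for purity. Both values will determine which gate the facility adopts.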